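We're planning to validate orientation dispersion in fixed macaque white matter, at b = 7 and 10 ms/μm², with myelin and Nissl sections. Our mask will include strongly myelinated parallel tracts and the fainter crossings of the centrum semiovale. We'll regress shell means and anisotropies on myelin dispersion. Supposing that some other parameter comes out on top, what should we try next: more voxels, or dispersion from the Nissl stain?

First ask what else changes along your predictor. A measurement sensitive to two quantities will show a trend from either, and a fit that includes just one assigns it the whole trend. In yeast run-on assays, for instance, signal depends on gene length as well as transcription, possibly because polymerases travel during labelling, and short genes end up ranked too high.

Your equivalent of length is myelin density, which falls as dispersion rises across that mask. Both changes lower anisotropy, so the decision rests on a small shift in spherical mean, and density supplies one. Your unwanted winner would most likely be extra-axonal space replacing axons, and you might reject a sound dispersion parameter. More voxels would only tighten the biased slope. Nissl dispersion is no substitute either, as it can map to extra-axonal fraction even after adjustment.

What you should try is a joint regression. Include an intercept and the centred density and dispersion of both stains. Scale the myelin dispersion slopes by that metric's 0.1th to 99.9th percentile range, bootstrap the voxels, and rescore. Orientation dispersion should take over, but experience with this is limited, so plot the measured pattern against its prediction and check that neither shell's mean moves appreciably.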